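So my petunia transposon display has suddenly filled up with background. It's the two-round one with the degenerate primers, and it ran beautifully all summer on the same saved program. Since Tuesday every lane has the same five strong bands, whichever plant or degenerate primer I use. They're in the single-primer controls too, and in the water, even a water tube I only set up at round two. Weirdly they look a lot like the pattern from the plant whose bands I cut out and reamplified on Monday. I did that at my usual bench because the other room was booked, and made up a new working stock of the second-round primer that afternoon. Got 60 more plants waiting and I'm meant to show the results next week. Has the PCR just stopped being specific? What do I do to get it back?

This is almost certainly carryover of Monday's reamplified bands, so leave the program alone. Lost specificity wouldn't put one plant's pattern in water, and your round-two water shows that product is getting in at that stage. The new primer stock is the prime suspect, followed by your pipettes and bench, then any water or mix opened that day. Bands in the single-primer controls can fit too, since some display products carry the same primer at both ends.

I'd replace things and test in parallel:

1. Retire the new working stock and all opened water, buffer, dNTPs and enzyme. If Monday's pipette went into the master primer tube, that is suspect too, so reorder the primer today.
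2. Set up somewhere that has never seen these products, with borrowed clean pipettes, filter tips, fresh tubes and a clean coat. Wipe your own bench, racks and pipette exteriors with fresh 10% bleach, leave ten minutes, then rinse. Ethanol won't destroy DNA.
3. Run round two alone on water, in duplicate, with all fresh reagents, then with only the suspect primer swapped in, and then with fresh reagents handled using your usual pipettes. Bands in just the second or third pair identify the source. If the all-fresh pair has bands, suspect the master stock or the workspace and change both.
4. Take water and two previously typed plants, other than Monday's, through both rounds. Clean blanks and the old, distinct patterns mean you can restart.
5. Run the 60 in batches from genomic DNA, with blanks introduced at each round. Disregard results since Tuesday and discard first-round products opened since Monday.

If the bands persist, move to another lab's bench with entirely new reagents and fresh DNA dilutions.

Testing should take about two days, so next week is realistic. Make single-use primer aliquots, spin tubes before opening, and add first-round product last, away from where you prepare mixes.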